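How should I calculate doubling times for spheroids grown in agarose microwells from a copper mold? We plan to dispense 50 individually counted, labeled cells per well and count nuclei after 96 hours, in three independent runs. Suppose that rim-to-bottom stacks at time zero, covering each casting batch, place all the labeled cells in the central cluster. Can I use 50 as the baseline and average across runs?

You are using an input count for what gathers in a cast cavity, which goes wrong if flaws in the sides intercept part of the input. Agarose torn by mold removal can do that despite being non-adhesive. Limited evidence puts the loss at 10–50%, largely lasting days, which would inflate your baseline and lengthen the apparent doubling time.

That error requires cells outside the aggregate, however. Your stacks span the whole wall and locate every cell in the cluster, so the delivered count is a fair starting number.

Go ahead with 50. For each well, take the base-two logarithm of the final count divided by 50 to get net doublings. Average these within each run, divide 96 hours by that average, and report the mean and standard deviation of the three runs.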